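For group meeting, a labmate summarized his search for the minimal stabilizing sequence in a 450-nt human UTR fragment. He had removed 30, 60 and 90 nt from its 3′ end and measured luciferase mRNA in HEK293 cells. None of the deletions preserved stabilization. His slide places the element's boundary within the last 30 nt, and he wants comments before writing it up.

Cut deeper before assigning that boundary. All three deletions may leave part of a dispensable structure that interferes with the core, so their agreement does not prove the end is required. Predict the fold, remove the entire terminal domain, and place several endpoints 5–10 nt apart just beyond its inner edge. Draw the boundary from the shortest reproducibly active construct, regardless of longer failures. How often activity returns is unknown. If deeper cuts stay inactive, even with the next whole domain removed, the slide can stand.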